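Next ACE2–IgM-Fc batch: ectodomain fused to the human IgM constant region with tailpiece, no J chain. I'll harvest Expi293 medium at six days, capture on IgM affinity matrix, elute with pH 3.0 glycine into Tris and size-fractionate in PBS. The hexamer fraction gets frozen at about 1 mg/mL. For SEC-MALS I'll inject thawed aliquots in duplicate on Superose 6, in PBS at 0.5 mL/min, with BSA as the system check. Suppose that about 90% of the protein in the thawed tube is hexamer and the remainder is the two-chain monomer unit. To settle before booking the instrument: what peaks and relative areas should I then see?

Each glycosylated chain should be roughly 150 kDa, making the two-chain unit about 300 kDa and the hexamer about 1.8 MDa. Superose 6 should separate species this different in size well.

The sample will be diluted several-fold or more on the column, so could the ratio shift during the run? That would require subunits to exchange reversibly within the hour or so of analysis. IgM hexamers are assembled inside the cell and locked by disulfides through the tailpiece and Cµ3. PBS contains no reductant, so dilution will not release those subunits, and secreted monomer will not appreciably assemble at 1 mg/mL. The column should report what is in the tube.

UV and refractive index signals follow mass concentration, and both species have essentially the same composition. Light scattering follows concentration multiplied by molar mass, so it weights the hexamer sixfold, giving 540:10. BSA should return about 66 kDa for its main peak, and conjugate analysis can separate the fusion's protein and glycan contributions.

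Both injections should show a dominant early peak at roughly 1.8 MDa, followed by a small peak at roughly 300 kDa, whose mass estimate will be noisier. On a 24 mL column, rough positions are 9–11 mL and 13–15 mL. Expect hexamer-to-monomer areas of about 90:10 by UV or refractive index, and about 98:2 in the raw light-scattering trace.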